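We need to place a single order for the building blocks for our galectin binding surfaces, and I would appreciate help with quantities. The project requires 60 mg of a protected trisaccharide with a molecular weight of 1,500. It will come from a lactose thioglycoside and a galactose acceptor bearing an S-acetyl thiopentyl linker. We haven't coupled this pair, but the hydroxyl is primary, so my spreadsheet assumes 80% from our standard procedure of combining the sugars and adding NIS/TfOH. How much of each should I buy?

Change the coupling procedure before ordering, because your standard one could turn the whole purchase into very little trisaccharide. The linker is a thioester, which a sulfur-seeking promoter probably attacks alongside the donor. Buying extra will not cure that. Spending the promoter on the donor before the acceptor enters can restore yields of about 70%.

For an untried pair run this way, assume 50%:

Moles of acceptor = target mass ÷ (product molecular weight × fractional yield).

You need 60 ÷ (1,500 × 0.50) = 0.080 mmol of acceptor, and 0.080 ÷ 0.9 = 0.089 mmol of donor. Allowing for a pilot at one quarter of that scale, order at least 0.10 mmol of acceptor and 0.12 mmol of donor.

Run the pilot as follows, with equivalents based on donor.

1. Give the donor, without acceptor, 30 minutes over activated 4 Å sieves in dry dichloromethane (0.1 M), then chill to −78 °C.
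2. Inject 3 equivalents of AgOTf in 1:1 ether/dichloromethane straight into the solution and stir for five minutes.
3. Measure in 1.0 equivalent of p-toluenesulfenyl chloride with a microsyringe. An excess would endanger the linker.
4. Look for loss of color within seconds and loss of donor on TLC within about ten minutes. If either remains, stop and check reagent quality.
5. Only afterward, trickle 0.9 equivalent of acceptor in dichloromethane down the cold wall.
6. Bring the flask to −20 °C over an hour. When no acceptor remains, add diisopropylethylamine and filter through Celite.
7. Verify the isolated product by mass spectrometry and its S-acetyl resonances near 2.3 ppm (proton) and 195 ppm (carbon).

Recalculate with the pilot yield before committing the rest, since this advice rests on few substrates. Ask your supplier about an imidate donor as a fallback, in case the activated thioglycoside cannot survive the wait.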